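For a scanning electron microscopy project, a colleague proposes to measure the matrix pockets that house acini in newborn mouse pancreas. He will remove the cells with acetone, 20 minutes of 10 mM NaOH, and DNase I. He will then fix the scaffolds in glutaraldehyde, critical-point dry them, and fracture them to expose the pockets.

The fixation comes too late. This extraction collapses newborn mouse pancreas and breaks up its basement membranes, even with so little alkali, and glutaraldehyde would merely lock in the distorted pockets. He should stabilize the fresh organ by agitating it for 5 minutes at room temperature in 5 mM EDC, a carbodiimide crosslinker, in 0.1 M MES, pH 4.7. The architecture then survives decellularization, and the cells still come out. Add that step and a water rinse ahead of the acetone, and keep the later microscopy preparation as planned.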